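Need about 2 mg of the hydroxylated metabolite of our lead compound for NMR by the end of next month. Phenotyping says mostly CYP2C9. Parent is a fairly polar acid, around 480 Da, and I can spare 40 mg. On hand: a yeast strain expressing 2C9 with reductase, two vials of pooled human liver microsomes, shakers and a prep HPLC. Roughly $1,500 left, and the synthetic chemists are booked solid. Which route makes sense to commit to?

Commit to a cell-free reaction, using microsomes from your 2C9 yeast, with purchased recombinant 2C9 as the backup. A polar 480 Da acid may barely enter intact yeast, and two vials of liver microsomes are unlikely to make 2 mg.

1. This week, use a little liver microsome to make a reference peak. Compare yeast microsomes and whole cells at small scale, with 50 to 200 µM parent. If whole cells convert well, scale those instead.
2. Run the microsomes at 1 to 2 mg/mL in 50 to 100 mM phosphate, pH 7.4, at 30 to 37 °C. Regenerate NADPH with 0.5 mM NADP, 5 mM glucose 6-phosphate and 1 U/mL of its dehydrogenase to save money.
3. Scale to 20 mg of parent, about 200 mL at 200 µM, shaken in shallow layers until conversion stalls. Allow several liters of culture. You need roughly 15% conversion at 70% recovery.
4. Acidify, extract with ethyl acetate and purify by prep HPLC, recovering the parent for another round.

If the pilot gives under about 5%, price high-activity 2C9 membranes and test a little before buying in bulk. Decide by week two, and ask about a cryoprobe, since 0.2 to 0.5 mg is often enough to place the hydroxyl.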